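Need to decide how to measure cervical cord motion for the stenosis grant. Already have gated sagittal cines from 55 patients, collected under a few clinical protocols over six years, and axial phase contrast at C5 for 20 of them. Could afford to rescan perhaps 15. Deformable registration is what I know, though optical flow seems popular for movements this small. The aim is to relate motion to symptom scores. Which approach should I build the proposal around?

Build it around axial phase contrast, with the sagittal cines as a secondary analysis. Phase contrast measures velocity directly and has a track record in cervical stenosis, whereas tracking submillimetre motion along a nearly featureless cord is sensitive to protocol differences.

1. Check the 20 existing scans first. Cord motion needs velocity encoding around 2 to 5 cm/s, and scans set for CSF may be too noisy. Note how far C5 lies from each stenosis, where motion usually peaks.
2. Spend the rescans mainly on unoperated patients without phase contrast, covering C5 and the tightest level, with same-day symptom scores. Repeat the acquisition after repositioning to measure repeatability.
3. Prespecify one outcome, such as background-corrected peak-to-peak velocity, against mJOA. Even 35 patients gives 80% power only for correlations of about 0.45, so pitch it as a pilot.
4. Try your registration on the cines from the 20 patients with both scans, comparing it with integrated phase contrast velocity. Switch to optical flow only if it agrees better, since both depend on the same image features. Coarse voxels can inflate phase-based optical flow estimates in balanced cines of the brain. That may not hold in the cord, but if you switch, check agreement at each voxel size before pooling.

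If agreement is good across protocols, extend tracking to all 55, adjusting for protocol, and include that comparison as preliminary data. If the old phase contrast is unusable, make the 15 rescans your validation set and frame the grant around establishing the measurement.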